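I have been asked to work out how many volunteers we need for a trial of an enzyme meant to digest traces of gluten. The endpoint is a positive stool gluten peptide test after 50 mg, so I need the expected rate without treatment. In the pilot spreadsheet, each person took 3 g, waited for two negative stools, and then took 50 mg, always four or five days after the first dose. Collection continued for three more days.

Can I trust that rate? Gram doses can resurface after several negative days, a week or more after ingestion, at concentrations resembling a fresh trace. Allowing provisionally 0.5–3 days for 50 mg and at least eight days for 3 g, every candidate positive fits both doses. I must mark them all indeterminate.

Counting them could inflate my untreated rate and leave the trial underpowered. I will report that this pilot cannot fix the sample size, and request a rate from 50 mg given alone after several gluten-free weeks and negative stools.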